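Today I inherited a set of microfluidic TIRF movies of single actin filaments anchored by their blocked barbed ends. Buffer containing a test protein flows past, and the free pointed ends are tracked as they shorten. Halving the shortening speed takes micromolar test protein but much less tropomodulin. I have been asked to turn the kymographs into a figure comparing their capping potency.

Even at single-filament resolution, these movies show only subunit departure. Blocking arrival might take about a hundred times less protein, though that precedent rests on a single family.

I need new movies with 2 µM monomeric actin flowing, without profilin, and each capper stepped from a few nanomolar upward. I will divide pointed-end growth speeds by the actin-only speed and fit r = 1 − A·c/(K + c) against concentration c, obtaining maximal inhibition A and midpoint K. The figure gets separate growth and shortening panels, since the winner could differ between them.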